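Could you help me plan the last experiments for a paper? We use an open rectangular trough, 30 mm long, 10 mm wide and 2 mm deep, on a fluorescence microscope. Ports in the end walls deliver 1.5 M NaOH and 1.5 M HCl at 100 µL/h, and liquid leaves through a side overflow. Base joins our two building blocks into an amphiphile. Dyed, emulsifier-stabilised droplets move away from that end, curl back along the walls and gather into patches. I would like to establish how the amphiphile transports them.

First establish whether it transports them at all. Concentrated acid and base can circulate a layer this deep on their own, even when the surface moves just as you would expect from a surfactant source. The patches may have a different cause from the circulation.

1. Estimate the competing speeds using depth h, length L and viscosity μ. Pumping is the feed rate divided by the cross-section, about 1.4 µm/s. Buoyancy gives Δρgh³/(48μL). Weigh known volumes of your feeds to get Δρ; a difference of 35 kg/m³ gives about 2 mm/s before dilution. Surface tension gives Δγh/(4μL), but Δγ measured between separate solutions is only an upper bound. Do not discard any mechanism on direction alone.

2. Run the most important controls, leaving out each building block in turn while both feeds continue. Keep depth and feed rate fixed throughout. Behaviour that survives both omissions does not require the amphiphile.

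3. Exchange the acid and base ports. The pattern should follow the solutions if the trough and overflow are not setting it.

4. Substitute water for each feed, then for both. This reveals what injection alone does. It removes chemistry and density contrast together, so it cannot tell them apart.

5. Score two outcomes in every run. Map circulation by particle image velocimetry averaged over about two minutes, and separately record where patches form, travel and break up. Compare speeds as well as shapes, since the amphiphile could strengthen an existing flow.

6. Test buoyancy directly, because the omissions leave neutralisation heat, salt gradients and emulsifier in place. Use an additive with little surface activity to match both feeds and the bath in density, or to reverse the contrast. Buoyant flow should weaken or reverse.

If circulation survives the omissions at similar speed and patches disappear, report that the feeds carry the droplets and the amphiphile makes them gather. Name buoyancy only if the last test supports it.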